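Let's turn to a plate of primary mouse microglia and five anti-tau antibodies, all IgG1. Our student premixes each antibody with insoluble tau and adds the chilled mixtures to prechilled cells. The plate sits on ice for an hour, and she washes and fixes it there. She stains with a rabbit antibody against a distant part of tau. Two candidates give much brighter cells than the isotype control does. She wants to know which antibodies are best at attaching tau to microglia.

Should she pick the bright ones? Yes, she should.

Some of you are hesitating because you remember what can happen at 37°C. Feed microglia a little insoluble tau for several hours, and they digest it while they are still collecting it. Fcγ receptor engagement encourages that digestion, so a good antibody may leave less to stain. Without that engagement, complexes can still get in, and they linger. Under those conditions we would score how far tau falls.

But where was her plate? It was on ice until the cells were fixed. At that temperature, internalisation and delivery to lysosomes essentially stop. No antibody has had a chance to dim the cells by getting tau degraded, and more stain means more tau attached.

So she subtracts the signal of cells given no tau, calculates intensity per cell, and divides by the matched isotype value. She repeats this across doses and cell preparations and puts the largest ratios at the top. That answers her question about attachment. Clearance would take a separate experiment with warm cells.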